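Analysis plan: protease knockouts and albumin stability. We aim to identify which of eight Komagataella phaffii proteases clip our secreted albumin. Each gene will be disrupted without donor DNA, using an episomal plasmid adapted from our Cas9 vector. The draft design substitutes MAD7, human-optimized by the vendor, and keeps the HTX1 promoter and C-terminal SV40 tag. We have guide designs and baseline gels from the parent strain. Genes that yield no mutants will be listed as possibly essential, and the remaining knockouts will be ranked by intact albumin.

Both analyses require a working editor. The SV40 nuclear localization signal suits Cas9 but usually leaves MAD7 nearly inactive in this yeast, so dispensable genes could appear essential. We will replace it with the K. phaffii Set7 signal, fused to an exact copy of a human-codon sequence validated with that signal. Vendor reoptimization will be forbidden, because synonymous versions can differ severalfold in editing. Evidence for this pairing is narrow, so we will first score 40–70 random colonies for GUT1 disruption and sequence several. Missing mutants alone will not establish essentiality.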